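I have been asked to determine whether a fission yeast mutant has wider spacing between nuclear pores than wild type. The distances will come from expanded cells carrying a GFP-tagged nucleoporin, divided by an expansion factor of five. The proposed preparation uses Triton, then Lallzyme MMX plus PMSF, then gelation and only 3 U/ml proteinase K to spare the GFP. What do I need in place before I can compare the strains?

Everything rests on dividing by five, and this preparation will not justify it. PMSF during Lallzyme treatment, followed by so little proteinase K, gives cells that swell two- to threefold, deform or never swell at all. Lallzyme's own weak protease seems to contribute digestion that these cells need. I would underestimate distances by a different amount in each cell, and could mistake that for a phenotype.

So I'll strike the PMSF and run Lallzyme for two hours at 30°C, after finding the right amount for our lot. Gels will get 30 minutes at 37°C in 3 U/ml proteinase K, with units verified by tyrosine release from casein.

To look after GFP, I'll withhold Triton until the proteinase K buffer, at 0.2%, and then try 0.05% fresh glutathione during gelation. I need to measure how much either helps this nucleoporin.

Since I am altering wall digestion, I'll also run a higher proteinase K dose on both strains. I'll measure pore spacing in the brightest preparation that expands both uniformly, using each strain's measured expansion factor.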